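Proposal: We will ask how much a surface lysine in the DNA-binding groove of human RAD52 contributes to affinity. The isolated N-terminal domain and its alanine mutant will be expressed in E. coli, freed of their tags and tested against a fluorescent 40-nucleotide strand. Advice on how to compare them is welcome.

Review: You will be crediting a difference between two preparations to one residue. That inference can fail when a protein assembles in several ways, because a mutation may simply change their proportions. Full-length RAD52 can contain open rings and weaker-binding closed ones, and C-terminal deletions can favor closure. Labs differ on this, so such preparations need checking by cation exchange and electron microscopy before matching forms are compared.

Your constructs, however, are the N-terminal domain alone, which gives only closed rings. There is no open population to lose. Purify both as usual, titrate them side by side against probe kept well below the Kd, and compare the fitted affinities directly.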